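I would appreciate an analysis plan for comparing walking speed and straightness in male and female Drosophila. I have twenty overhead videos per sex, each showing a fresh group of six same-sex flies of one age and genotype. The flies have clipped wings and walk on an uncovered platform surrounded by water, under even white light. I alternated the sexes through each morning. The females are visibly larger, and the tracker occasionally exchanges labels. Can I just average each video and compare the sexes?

Yes, you can. Body size becomes a concern when flies walk beneath a close lid, because the same gap can disturb the larger sex's locomotion more and so imitate a sex difference. Your platform is uncovered. Neither sex has a ceiling to contend with, so there is no height to adjust or pilot, and the ordinary analysis applies.

1. Convert pixels to millimetres and choose the same time window in every video. Apply one rule for lost tracks and flies that enter the water. Note any video in which the group shrinks, since the number of encounters affects turning.

2. Calculate each fly's walking speed using a consistent definition of walking. Calculate straightness over short segments of fixed duration, as the distance from start to finish divided by the distance travelled.

3. Average each measure across the six flies. This gives you twenty observations per sex. Flies sharing a platform influence one another, so they should not be counted as independent replicates.

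4. Correct the labels by hand in a few videos of each sex and recalculate the averages. Exchanges within a single-sex group usually change these very little. If yours agree, use the automatic tracks for the remainder.

5. Plot the video averages and compare the sexes with Welch's t-test, provided the distributions look reasonable. Report the female mean minus the male mean with its confidence interval. If the mornings differ noticeably, use a linear model that includes recording day.

6. Describe the rim and the interior separately as well, using your occupancy map to place the boundary, since flies may behave differently in the two regions.

You can read a clear difference as a difference between wing-clipped males and females of this genotype on this platform. State those conditions in your methods and proceed with the videos you have.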